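An MRI researcher would naturally assume that a patch of uniform colour on a fibre map contains one fibre direction. But the map hides minority fibres, and those running left to right inflate the ALPS index, a score intended to reflect water movement around vessels.

Likewise, scaling dopamine transporter scans to one template seems to remove head size. Actually, small heads emerge with an oversized striatum, so a fixed number of bright voxels samples only its core and reads high. Both procedures make subjects look alike while leaving an influential difference.

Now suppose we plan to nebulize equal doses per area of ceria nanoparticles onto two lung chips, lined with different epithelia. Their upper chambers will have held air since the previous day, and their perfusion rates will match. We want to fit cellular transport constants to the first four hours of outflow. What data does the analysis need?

Again we have apparent uniformity, and a fitted number will absorb whatever inequality we omit. Our hidden anatomy could be the liquid each epithelium produces. More depth means lower concentration and farther to travel, so the wetter chip may receive too small a constant. For chips, that remains a suspicion.

Unlike head size, depth has no validated correction. So the analysis needs depths measured on spare chips before exposure, by confocal imaging if necessary, plus the nebulizer's contribution. It also needs surface rinses, cells and outflow assayed separately, early and at 24 hours. If the deeper layer holds particles longer, vary its depth before calling the constant cellular.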